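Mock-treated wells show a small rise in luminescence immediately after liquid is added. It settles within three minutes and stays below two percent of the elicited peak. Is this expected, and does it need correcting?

Yes, that's expected, and at under two percent of the elicited peak it needs no special correction. Adding liquid disturbs the tissue and can trigger a brief touch response, while mixing or a small temperature difference can also cause a blip. A transient that settles within three minutes is typical of this.

Keep mock wells on every plate, give them the same volume, solvent and addition method as the treated wells, and show their trace alongside the others. How you handle the numbers depends on what you measure:

- For peak height, use your usual baseline subtraction and carry on. The blip is almost certainly smaller than your variation between wells.
- For integrated signal, use the same window for all wells. If the response starts after the blip, as a ROS burst often largely does, you can start the window at three minutes.
- For fast responses such as aequorin calcium signals, keep the early points, because the real response can overlap the blip. Subtract the mean mock trace from the same plate if you need the early kinetics.
- For very low doses or weak mutants, compare directly with the matching mock, since two percent of a full response may be a sizeable part of a small one.

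If you'd like cleaner traces, bring solutions to the plate's temperature and dispense gently against the well wall, or lower the injector speed. Recording a few minutes of baseline before addition also helps you spot wells with damaged tissue.

It would only be worth investigating if the mock rise grew, lasted longer or began to resemble the elicited curve. In that case, suspect elicitor carryover first, flush the injector lines and make fresh mock solution.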